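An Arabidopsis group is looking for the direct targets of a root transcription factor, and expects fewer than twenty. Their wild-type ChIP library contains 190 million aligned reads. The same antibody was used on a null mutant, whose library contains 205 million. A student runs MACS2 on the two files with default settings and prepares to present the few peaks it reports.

**Question 1. When can using every read hide binding sites?**

This can happen when a factor has few sites and its ChIP library is about tenfold deeper than the control, or more. Calling random subsets near the control's depth can then recover peaks lost with MACS2's internal scaling.

**Question 2. Does that describe these roots?**

No. The ChIP library is deep, but the mutant library is just as deep, so hardly any scaling occurs.

**Question 3. How should the student proceed?**

The student should present the calls from the complete files and validate them as usual.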